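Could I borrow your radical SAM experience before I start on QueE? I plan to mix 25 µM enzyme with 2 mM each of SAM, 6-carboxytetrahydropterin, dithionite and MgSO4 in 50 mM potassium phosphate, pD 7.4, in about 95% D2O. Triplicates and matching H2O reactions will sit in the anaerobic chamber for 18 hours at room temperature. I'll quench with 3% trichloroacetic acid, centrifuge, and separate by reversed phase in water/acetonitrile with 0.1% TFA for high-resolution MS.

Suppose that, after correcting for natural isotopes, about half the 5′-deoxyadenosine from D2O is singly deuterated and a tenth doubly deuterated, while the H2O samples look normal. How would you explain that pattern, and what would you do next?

The doubly labelled tenth catches my eye, because quenching a 5′-deoxyadenosyl radical once adds only one deuterium. Could the adenine ring be exchanging by itself? C8 does, but that takes hours near boiling, and C2 is far slower. For 18 hours near neutrality at room temperature, I'd estimate roughly a percent or less, nowhere near your 60%.

So I'd read this as enzymatic labelling of the 5′-methyl group. The radical takes deuterium from a position that has exchanged with solvent, giving the single label. A second suggests reversibility: labelled deoxyadenosine gives up an H, re-forms the radical or SAM itself, and then collects another D. That suits QueE, which normally regenerates SAM, although it doesn't identify the donor.

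Next I'd look for deuterium in the remaining SAM and run a time course, expecting double label to lag behind single. Measure 7-carboxy-7-deazaguanine alongside, and include reactions without the pterin, to learn whether labelling accompanies turnover or comes from uncoupled cleavage.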